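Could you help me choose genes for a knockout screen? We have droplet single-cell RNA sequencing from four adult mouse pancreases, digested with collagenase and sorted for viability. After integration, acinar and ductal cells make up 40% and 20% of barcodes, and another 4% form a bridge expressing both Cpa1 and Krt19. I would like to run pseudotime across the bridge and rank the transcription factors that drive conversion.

The usual route is to fit a trajectory straight away, but it will run just as smoothly through acinar cells stuck to ductal neighbors. Attachment can survive sorting and lift estimated doublet rates to about 30%, far beyond the loading prediction. If your bridge is doublets, it implies 0.04 / (2 × 0.40 × 0.20), or 25%, assuming random pairing. That is plausible, so test it first.

Recluster each pancreas alone, score cell cycle and keep proliferating clusters. Average the mean normalized acinar and ductal profiles, then correlate the bridge with this mixture and with each parent. Remove it as putative doublets if the mixture fits best, reaching the working cutoff of 0.99, and the bridge also has more UMIs and genes than both parents, lacks its own markers, and collects DoubletFinder calls (20% expected, pN = 0.25, pK swept per sample). Merge and repeat at 10%.

If the bridge survives, confirm co-expression within cells in sections, then rank genes. Otherwise, these data offer no conversion trajectory from which to choose targets.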